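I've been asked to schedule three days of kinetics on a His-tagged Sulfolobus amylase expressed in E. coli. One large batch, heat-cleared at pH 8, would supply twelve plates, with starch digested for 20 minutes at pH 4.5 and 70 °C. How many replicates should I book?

Every replicate would inherit one untested assumption, that protein soluble as prepared is soluble as used. When that fails, repetition just measures the wrong value more precisely. If my amylase drops out between pH 8 and 4.5, all twelve plates could understate its specific activity.

I don't know that it will. My reason for asking is slim evidence from an archaeal geranylgeranyl reductase, whose heat-enriched form largely precipitates in mild acid for reasons still unsettled.

Heat survival can't vouch for acid solubility, so the first booking is a small trial. I'll give working-strength enzyme 20 minutes at pH 4.5 and 70 °C, centrifuge, examine both fractions on a gel, and verify starch digestion. If it stays soluble and active, I'll set replicates from its scatter. Otherwise I'll repeat the trial with unheated, nickel-purified enzyme, eluted at pH 7.4 and acidified only in the wells.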